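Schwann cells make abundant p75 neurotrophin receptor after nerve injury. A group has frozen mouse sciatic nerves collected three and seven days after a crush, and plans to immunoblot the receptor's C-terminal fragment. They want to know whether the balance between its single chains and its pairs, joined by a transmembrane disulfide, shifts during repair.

Prepare every sample in SDS buffer containing 1% β-mercaptoethanol. The reason follows from how the bands form.

Let M and D be the amounts of fragment present as monomer and dimer. Suppose fractions m and d escape smearing, and reductant splits a fraction r of that recovered dimer. With equal detection, the measured ratio is:

R = dD(1 − r) / (mM + rdD).

Omitting reductant makes r zero, leaving R = (d/m)(D/M). However, this fragment can then smear and yield little monomer, probably through aggregation. When m falls below d, R is inflated by an unknown factor. Standard 5% buffer pushes r toward one and sacrifices the dimer. The useful dose raises m while keeping r small, which is possible because the transmembrane bond tolerates mild reduction.

The algebra does not supply the 1% figure, which comes from a single laboratory. Check it on one nerve extract at 0%, 1% and 5% in separated lanes. Because heating and time in buffer affect r, match both, and use R only to compare samples.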